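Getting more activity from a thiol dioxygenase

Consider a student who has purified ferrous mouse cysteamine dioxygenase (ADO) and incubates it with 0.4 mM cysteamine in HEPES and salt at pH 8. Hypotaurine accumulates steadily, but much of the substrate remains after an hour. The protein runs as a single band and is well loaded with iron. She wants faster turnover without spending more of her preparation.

The remedy is to run the reaction in 55% glycerol, using 688 µL of an 80% stock per milliliter and aerating gently. Far below KM, as here, turnover should rise about sevenfold. In water, cysteamine seems to attach to the iron mainly by its thiolate, whereas glycerol encourages productive attachment by the amine as well. A few percent achieves little, and sucrose, PEG-200 and bovine serum albumin actually inhibit. Hold glycerol constant in any comparison. Because the supporting evidence is narrow, verify the improvement by measuring hypotaurine against standards of matching solvent composition.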